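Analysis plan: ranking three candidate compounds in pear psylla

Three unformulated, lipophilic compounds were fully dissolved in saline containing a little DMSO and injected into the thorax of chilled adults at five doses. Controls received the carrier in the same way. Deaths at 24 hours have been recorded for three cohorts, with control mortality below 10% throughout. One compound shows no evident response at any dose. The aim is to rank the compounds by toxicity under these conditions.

The doses were injected, which places them beyond the cuticle. Omitting surfactant can hide activity when a lipophilic compound must enter from a surface droplet or residue, but that step is absent here, so no repeat with Tween-80 is needed. We will correct mortality as (T − C)/(1 − C), with T and C the treated and control proportions dead, fit probit curves and rank the LD50s with confidence intervals. The compound that produced no response will be reported as inactive by injection up to the highest dose tested, with the carrier stated.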